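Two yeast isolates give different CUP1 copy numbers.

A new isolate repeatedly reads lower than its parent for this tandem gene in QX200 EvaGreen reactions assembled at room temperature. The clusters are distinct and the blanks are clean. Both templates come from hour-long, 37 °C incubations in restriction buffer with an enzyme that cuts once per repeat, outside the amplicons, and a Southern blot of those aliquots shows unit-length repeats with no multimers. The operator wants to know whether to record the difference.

Treat the lower reading as a real copy-number difference, provided that it passes the normal run checks below.

A tandem array can read falsely low when intact DNA goes into the supermix and an added enzyme is trusted to cut it during setup. Some recommended enzymes, including HindIII-HF and BamHI-HF, may do very little in EvaGreen mix at room temperature, leaving several copies to travel into one droplet. Here the templates were digested beforehand, and the blot shows that the repeats were separated. The setup temperature therefore has no bearing on their separation, and there is no reason to warm the plate or change enzymes.

1. Confirm the sample identities and well assignments. Each isolate needs CUP1 wells and wells for a single-copy reference, drawn from the same digest.
2. Apply the usual acceptance rules, including at least 10,000 droplets per well and a threshold that lies clearly between the clusters.
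3. Make sure that the CUP1 wells retain plenty of negative droplets. If any are saturated, repeat them with more dilute template.
4. Obtain the mean occupancy for each assay by taking the negative natural logarithm of the fraction of negative droplets. Correct for any difference in template dilution between the target and reference wells.
5. Divide the corrected CUP1 value by the corrected reference value. This gives copies per haploid genome. For a diploid with two reference copies, multiply by two to obtain copies per cell.
6. Compare the isolates using their replicate estimates and a confidence interval for the difference. If the interval excludes zero, record that the new isolate carries fewer copies relative to the reference.

Tandem arrays can gain and lose units through recombination, so a difference between related isolates is biologically ordinary. Report both estimates with their uncertainty and continue the planned work.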